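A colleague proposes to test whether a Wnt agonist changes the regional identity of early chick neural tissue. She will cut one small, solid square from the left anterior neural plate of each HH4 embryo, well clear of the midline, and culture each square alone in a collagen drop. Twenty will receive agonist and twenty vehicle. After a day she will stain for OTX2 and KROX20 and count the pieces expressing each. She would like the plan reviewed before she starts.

The plan is sound. The concern that comes to mind with these markers belongs to a different dissection, in which the whole anterior region is kept and removal of the node and streak leaves a slot down its middle. If that slot stays open under loose confinement, OTX2 often ends up behind KROX20. In HH4 tissue, the two halves meet and double back into the empty space. Anyone measuring position in that preparation should join the edges and fence the explant tightly with burns in the vitelline membrane.

Her explants are single, solid squares taken from one side. They have no slot and no second half to collide with, so there is nothing to close. She is also counting whether markers appear, a readout that does not depend on where the tissue moves.

She can follow the usual procedure:

1. Stage each donor and cut a square of the same size from the same place, since starting position affects regional identity.

2. Assign squares to agonist or vehicle at random, spreading both treatments across each dissection session.

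3. Embed one square per drop, using the same collagen, medium and solvent concentration throughout.

4. Culture both groups for the same time, and record any damaged or dying pieces by group.

5. Fix and stain the groups together. Include embryos old enough to express both genes, so that a failed probe cannot pass for a negative result.

6. Score coded samples for the presence of each marker, using criteria chosen beforehand.

7. Report the fraction positive in each group with a confidence interval, counting each donor once.

Edge closure and a burned barrier would bring no benefit to these pieces. I recommend that she run the experiment as proposed and interpret a clear difference between the groups as an effect of the treatment on marker expression.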